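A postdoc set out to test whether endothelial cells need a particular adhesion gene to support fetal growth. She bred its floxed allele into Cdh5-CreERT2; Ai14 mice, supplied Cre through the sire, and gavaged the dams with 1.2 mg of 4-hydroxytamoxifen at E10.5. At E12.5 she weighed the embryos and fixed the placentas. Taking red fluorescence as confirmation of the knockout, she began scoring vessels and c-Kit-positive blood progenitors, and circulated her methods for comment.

The main concern is that this knockout may extend to trophoblast. With her schedule, the driver labels sinusoidal trophoblast giant cells and syncytiotrophoblast layer I (SynT-I), although it spares layer II (SynT-II). Fluorescence thus borders maternal blood in addition to marking most fetal endothelium and roughly seven in ten hematopoietic progenitors. A growth defect could originate on either side of the barrier. Paternal Cre does not prevent this, since trophoblast carries the sire's genes too.

She should proceed as follows.

1. **Map recombination.** Image tdTomato with MCT1 for SynT-I and MCT4 for SynT-II on a confocal microscope. Expect red SynT-I and large-nucleated giant cells on the maternal side of an unlabeled MCT4 band. MCT4 alone would give false reassurance. Inspect decidual vessels too, where invasive trophoblast is also labeled.

2. **Test deletion directly.** Look for loss of the protein or floxed exon in both trophoblast and endothelium. Ai14 recombines so easily that red cells may retain her gene.

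3. **Identify cells by independent markers.** Define vessels with Endomucin or CD34 on adjacent sections. For progenitors, require c-Kit, nuclear RUNX and a position within a fetal vessel, because sinusoidal giant cells are also strongly c-Kit-positive.

4. **Quantify each population.** Divide marker-positive cells that are red by all marker-positive cells, substituting length or area for syncytia.

5. **Reassess any change in timing.** Dosing at E7.5 would miss most labyrinth endothelium and progenitors while labeling most fetal macrophages, most parietal giant cells and some junctional zone trophoblast.

6. **Restrict the claims.** Unless trophoblast retains the gene, report that it may contribute to any phenotype. A progenitor change need not be placental in origin either, because aortic endothelium also recombines.

These expectations come from little material, and the labeled fraction of trophoblast is unknown. Her own staining should settle the pattern for her particular Cdh5 line.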